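DAPT is meant to reveal whether a cell's response depends on Notch signalling. In blood vessel cells stimulated through the Piezo1 channel, however, it can also reduce calcium entry, by an unknown mechanism. A response that needs calcium may shrink, and Notch receives undeserved credit.

Clodronate liposomes are injected into a mouse's abdomen to reveal what the local macrophages do, by killing them. They also drain into the blood and kill most liver macrophages. Any consequence may be attributed to the abdominal cells alone.

Both tools reach further than the conclusions drawn from them allow.

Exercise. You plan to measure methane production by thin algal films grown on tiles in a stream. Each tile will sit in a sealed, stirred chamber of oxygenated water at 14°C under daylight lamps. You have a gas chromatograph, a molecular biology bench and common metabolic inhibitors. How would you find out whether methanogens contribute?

Solution. The tempting design adds the methanogen inhibitor 2-bromoethanesulphonate (BES) and subtracts. This exposes a whole community to one agent, and any bystander that changes the output will be mistaken for the target.

BES stands where DAPT and clodronate stood, methanogens are the intended target, and the film's other inhabitants are the calcium entry or the liver. The direction, however, cannot be borrowed from those cases. In illuminated, oxygenated lake water, BES can raise methane production many-fold with no detectable methanogen activity, possibly through photosynthetic bacteria. Should stream films share this response, an unchanged rate could hide successfully inhibited methanogens.

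Build the design around direct detection. Scrape replicate tiles at the start and end, especially untreated ones, and assay methanogen mcrA and 16S rRNA genes and transcripts, with known detection limits. Run control and BES chambers in light and darkness, measuring triplicates at several times within a day. A higher slope under BES would confirm stimulation in this material. Expression together with a lower slope supports a contribution of undetermined size, whereas absent markers in a sensitive assay support a minor one.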